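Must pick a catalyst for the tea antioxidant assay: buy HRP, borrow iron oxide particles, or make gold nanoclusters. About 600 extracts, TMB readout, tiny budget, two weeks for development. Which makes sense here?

Buy HRP. It works at nanograms per well, so the smallest vial will cover all 600 extracts in triplicate, probably for less than the plates cost. It also leaves your two weeks free for validating the assay.

I'd generate the blue TMB product first, then add tea and measure the bleaching, which keeps enzyme inhibition by polyphenols from counting as antioxidant activity. Start with 0.1 M acetate at pH 5, 0.4 mM TMB from a DMSO stock, 30 to 50 µM fresh peroxide and about 0.1 µg/mL HRP. Let the color plateau as the peroxide runs out, and adjust the peroxide to give an absorbance near 1 at 652 nm. Add 180 µL to 20 µL of diluted extract and read at a fixed time, around ten minutes.

Run Trolox standards on every plate, starting with 0 to 400 µM before addition, and report Trolox equivalents. Tea is potent, so try a few extracts at 10, 50 and 250-fold dilution first. Include extract-only blanks for color, a no-tea control for fading and a pooled extract to track plate variation. Keep azide out, since it inhibits HRP.

Spend the first week on linear range and color stability, and the second on repeatability and spike recovery with about 20 real extracts. Triplicates will then take roughly 25 plates. Freeze the HRP and pooled extract in single-use aliquots, and make the blue reagent fresh for each run.

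Borrowed iron oxide is the fallback if you can't buy anything or delivery is too slow. Use one well-dispersed batch near pH 4, expect to need much more peroxide, and remove the particles before adding tea, because polyphenols bind iron. Gold nanoclusters only make sense if the catalyst itself is the research, as the gold salt costs more and optimization could consume both weeks.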